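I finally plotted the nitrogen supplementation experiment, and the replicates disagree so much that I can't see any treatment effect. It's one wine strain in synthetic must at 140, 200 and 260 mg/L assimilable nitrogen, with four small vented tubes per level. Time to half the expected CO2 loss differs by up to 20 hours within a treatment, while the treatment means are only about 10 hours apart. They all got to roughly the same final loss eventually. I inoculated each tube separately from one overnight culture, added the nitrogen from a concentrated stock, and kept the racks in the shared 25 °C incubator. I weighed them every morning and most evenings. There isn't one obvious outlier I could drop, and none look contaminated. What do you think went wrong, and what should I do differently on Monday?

I suspect uneven inoculation first. Yeast settles quickly, so tubes inoculated one by one can receive different cell numbers and start at different times. Twenty hours is a lot for that alone, though, and temperature differences across a shared incubator could add to it. Uneven venting is a third possibility, and overnight gaps in weighing will blur your halfway estimates.

Before Monday, replot each curve from the time it reached about 10% of its final loss. If replicates now overlap, they differed in their start, which points to the inoculum. If the slopes differ, suspect temperature or nitrogen dosing. Compare against inoculation order and rack position if you can. Check the mid-fermentation rates too, since nitrogen affects rate more than lag and your treatment effect may already be there.

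For the repeat, inoculate one batch of base must at about a million cells per mL from a well-resuspended, counted culture. Split it three ways, add nitrogen in equal volumes, and keep swirling as you dispense. Use identical fills and vents, put one tube of each treatment in each of four blocks, and include a water tube in each for checking evaporation and temperature. Weigh three times daily until past halfway, always including the evening.

If your racks are shaken, that can add scatter in small vented tubes, probably through oxygen uptake, especially at low fills. It doesn't in every setup, so run a static set alongside to check.

If replicates still disagree, move to 50 to 100 mL stirred flasks with airlocks, where evaporation and weighing errors matter less.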